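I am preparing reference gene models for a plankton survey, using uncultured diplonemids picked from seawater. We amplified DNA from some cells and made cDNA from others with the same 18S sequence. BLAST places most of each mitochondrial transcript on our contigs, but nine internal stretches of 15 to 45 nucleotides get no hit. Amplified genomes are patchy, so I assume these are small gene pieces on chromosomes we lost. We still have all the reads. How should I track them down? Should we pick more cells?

Look for the nine stretches directly beside the modules you have already placed before collecting more cells. In several diplonemids, A-to-I and C-to-U editing forms dense clusters near module ends. BLAST stops at such a cluster, so the end of an ordinary module looks like a missing piece. More DNA would not fix that, and a smaller word size may not either.

1. For each gap, extract the genomic sequence just after the upstream hit and just before the downstream hit, in transcript orientation. Take somewhat more than the gap length.
2. Recode G as A and T as C in both the flanks and the cDNA. Continue both alignments without gaps, since either side or both may contribute.
3. Restore the bases. Differences should be genomic A against cDNA G, or genomic C against cDNA T. With equal base frequencies, L recoded bases match a given position by chance with probability 0.5^L, so a few matching bases mean little.
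4. Consider leftover T runs at the junction as appended uridines, which can reach about 50 nucleotides.
5. Where an extension fits, lengthen that module and leave the count unchanged. Record edits and appended uridines separately, flagging boundary bases that could be either.

Then remap the RNA reads with a reduced-alphabet aligner. Check the DNA reads for genomic variants, bearing in mind that your DNA and RNA came from different cells. Look for precursor reads joining each stretch to both the module body and its unprocessed flank, and see whether editing makes the protein more like its homologues.

If neither flank fits, search all contigs and raw DNA reads with the same tolerance, and leave anything still missing as unassigned. Those gaps could justify more cells, because short modules and unsampled chromosomes remain possible. The evidence for falsely inferred mini-modules comes from one species, so judge each of your gaps separately.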